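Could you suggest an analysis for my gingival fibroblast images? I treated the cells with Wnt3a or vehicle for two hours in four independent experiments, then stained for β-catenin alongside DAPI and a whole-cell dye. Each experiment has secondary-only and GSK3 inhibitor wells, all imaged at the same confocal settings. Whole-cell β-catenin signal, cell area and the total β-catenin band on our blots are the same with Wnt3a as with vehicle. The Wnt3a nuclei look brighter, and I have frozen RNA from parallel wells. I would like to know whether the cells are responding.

The usual approach is to compare nuclear β-catenin intensity, and its flaw is that nuclei also brighten when the protein builds up everywhere. TGFβ can do this to fibroblasts, raising even the dephosphorylated "active" form without switching on canonical Wnt transcription. Such a treatment calls for each cell's nuclear:cytoplasmic ratio.

Your images and blots both show that total β-catenin is unchanged, however, and the cells cover the same area. A general build-up cannot explain your brighter nuclei, so go ahead with nuclear intensity.

1. Check that the nuclei are in focus and unsaturated, and apply the same exclusion rules to every well.
2. Outline the nuclei on DAPI, so that β-catenin brightness has no influence on which pixels you select.
3. Measure mean β-catenin intensity in each nucleus, and subtract the nuclear mean of that experiment's secondary-only cells.
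4. Take the median corrected value for each condition in each experiment.
5. Confirm that the GSK3 inhibitor wells read higher than vehicle, which shows that the stain can detect a response.
6. Compare Wnt3a with vehicle, paired by experiment. Your sample size is four, however many nuclei you measure.
7. Plot the four pairs beside the whole-cell measurements, so that readers can see that abundance held steady.

A consistent increase would mean that more of the cell's β-catenin is in the nucleus, which supports a response to Wnt3a. Laboratories have had mixed results on how closely this staining follows transcription, so check your conclusion by measuring AXIN2 in the frozen RNA. Two hours is early, and if AXIN2 is flat, collect a later sample under the same serum conditions before deciding that transcription does not follow.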